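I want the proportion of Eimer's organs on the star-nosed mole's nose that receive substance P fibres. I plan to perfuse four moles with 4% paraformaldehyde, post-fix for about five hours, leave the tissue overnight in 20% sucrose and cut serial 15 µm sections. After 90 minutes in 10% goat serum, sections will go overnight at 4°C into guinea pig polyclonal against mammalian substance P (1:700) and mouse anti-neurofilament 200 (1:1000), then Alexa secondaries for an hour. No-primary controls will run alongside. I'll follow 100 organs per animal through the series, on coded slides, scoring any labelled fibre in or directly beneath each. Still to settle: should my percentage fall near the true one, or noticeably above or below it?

This staining method was worked out largely on rodent tissue, so I should ask what it needs from a mole. The first requirement is that the antibody recognises the antigen, since poor binding would make plentiful fibres look scarce. That would be a serious worry for a large, divergent protein, but substance P is an eleven-residue amidated peptide whose sequence is essentially invariant among mammals. The mole would need a change in that conserved peptide sufficient to defeat a polyclonal serum, which seems very unlikely. Its unusual nose gives me no reason to expect unusual peptide chemistry.

The method also relies on thin fibres being preserved, reached and seen. Perfusion and five hours of post-fixation suit neuropeptides, and 15 µm sections should be accessible overnight, particularly with the usual detergent in the diluent. An Eimer's organ is roughly 40 µm across, so a single section could miss its fibre, but I am following each through about three or four sections. I only need one convincing labelled segment, so patchy staining along an axon costs little. Substance P fibres will often lack neurofilament 200, and my scoring does not require both labels.

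Could I overcount instead? The organs are tightly packed, and a fibre beneath one might be heading to its neighbour. To shift the percentage much, such passing fibres would have to be common under organs with no supply of their own. Restricting the score to the tissue directly beneath each organ should keep that modest, and recording those cases separately would show how much they contribute.

I expect my percentage to fall near the true one, with no strong bias in either direction. Mole spinal dorsal horn or trigeminal ganglion would be a convenient positive control, but if labelled fibres prove sparse in the star, I would read that as real scarcity.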